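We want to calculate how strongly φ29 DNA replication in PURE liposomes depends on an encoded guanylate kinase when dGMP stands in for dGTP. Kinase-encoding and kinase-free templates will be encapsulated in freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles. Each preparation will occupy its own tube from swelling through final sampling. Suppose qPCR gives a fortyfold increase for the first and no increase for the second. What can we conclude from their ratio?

Begin with what qPCR counts. For either template, fold amplification is F = final copies / starting copies, measured in equivalent samples. New copies require dGTP, and making dGTP from dGMP requires guanylate kinase. F therefore reflects whatever kinase activity can benefit that template.

There are two possible sources of that benefit: the template's own liposome and its neighbors. The second matters when producers and nonproducers share a suspension. With this membrane, kinase-free DNA then replicates substantially even if it was encapsulated separately, which shrinks the ratio between the genotypes. Such mixed selections call for fresh membranes with 30 mol% cholesterol as a partial remedy.

Here, however, each genotype spends the whole experiment in its own tube. Any neighbor that carries DNA carries the same template, and nothing passes between tubes. The other genotype's contribution is zero, so the ordinary comparison holds:

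R = F(kinase) / F(kinase-free).

The supposed readings give R = 40 / 1 = 40. Keep the existing lipids and report fortyfold greater amplification with the kinase gene.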